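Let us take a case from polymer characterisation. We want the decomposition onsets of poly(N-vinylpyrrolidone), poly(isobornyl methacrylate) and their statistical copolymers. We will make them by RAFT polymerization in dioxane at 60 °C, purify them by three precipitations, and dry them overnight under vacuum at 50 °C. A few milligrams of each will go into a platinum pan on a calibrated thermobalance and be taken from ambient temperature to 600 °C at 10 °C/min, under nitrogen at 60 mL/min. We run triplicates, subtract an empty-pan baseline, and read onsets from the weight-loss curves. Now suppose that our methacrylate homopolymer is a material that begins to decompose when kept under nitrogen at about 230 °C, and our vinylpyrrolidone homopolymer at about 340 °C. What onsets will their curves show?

We must ask whether a ramp gives the polymer time to lose weight at the temperature where it would begin to decompose if held. With typical activation energies of 150–200 kJ/mol, the rate here roughly doubles every 10 °C. We cover that interval in one minute, so the loss accumulated on reaching any temperature equals only about a minute and a half of holding there.

Suppose that beginning to decompose means losing 1% in ten minutes to an hour. To see the same loss on our ramp, we need a rate roughly 7 to 40 times greater, which takes another 25–55 °C. Calibration, triplicates and baseline subtraction leave this kinetic delay untouched. It moves both polymers upward, so their wide separation survives, but we would need isothermal holds to recover the original temperatures.

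Our curves will therefore show onsets tens of degrees above 230 and 340 °C: roughly 255–285 °C for the methacrylate and 365–395 °C for poly(N-vinylpyrrolidone), depending on the actual kinetics and how we define the onset.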